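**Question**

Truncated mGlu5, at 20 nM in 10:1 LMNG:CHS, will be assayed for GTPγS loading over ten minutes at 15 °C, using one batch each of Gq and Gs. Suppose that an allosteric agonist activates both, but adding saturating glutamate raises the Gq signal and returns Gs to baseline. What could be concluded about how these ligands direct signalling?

**Model answer**

One might fear that the receptor has simply denatured, but its strong Gq response argues against that.

The inference does, however, depend on a lost interaction in a protein deprived of its normal environment. Altering what holds a protein in shape can weaken one contact and spare another. Thus a fragment purified under denaturing conditions may keep its strong binding site working while its weaker one falters, possibly through lost local structure.

Here detergent has replaced the membrane, and healthy Gq coupling cannot vouch for Gs coupling. Concluding that the ligand pair excludes Gs would overstate its selectivity.

We could conclude only that Gs activation is undetectable with both ligands in LMNG/CHS. For mGlu5, such a loss can reverse in lipid, for reasons still unproven. Repeat all conditions with the same preparation in 12% DMPC:CHAPSO bicelles (2.8:1), including a ligand-free baseline. Claim ligand-directed selectivity only if the loss remains there and in cellular cAMP measurements.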